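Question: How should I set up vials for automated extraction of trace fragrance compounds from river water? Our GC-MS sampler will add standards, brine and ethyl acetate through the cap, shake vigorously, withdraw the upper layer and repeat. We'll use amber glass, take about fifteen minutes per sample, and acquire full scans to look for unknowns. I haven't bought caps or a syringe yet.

Best answer: Your sequence makes holes in the closure and then throws solvent at them. For any laminated part treated that way, judge compatibility by all of its layers, since the resistant face no longer keeps liquid from the rest.

The customary purchase would be PTFE-faced silicone. With MTBE, repeated piercing fractures that face, and vortexing extracts large amounts of polysiloxanes from the backing. I suspect ethyl acetate will do likewise, although the size of the effect needs checking. Extra peaks could bury trace compounds or be reported as river pollutants.

Start with plain PTFE discs. In MTBE extraction they reduce the siloxane signal by a factor of a hundred or more, whereas PTFE over red rubber manages only about ten. Buy a conical side-port needle to go with them, since a blunt tip can core a disc and block the syringe.

Then put clean water through the complete program under both discs and silicone-backed septa, and compare siloxane peaks. An unpierced blank would hide the problem. Discs don't reseal and your analytes are volatile, so add the standards first, chill waiting vials to about 4°C, and check both weight loss and analyte recovery over your longest wait before adopting them.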